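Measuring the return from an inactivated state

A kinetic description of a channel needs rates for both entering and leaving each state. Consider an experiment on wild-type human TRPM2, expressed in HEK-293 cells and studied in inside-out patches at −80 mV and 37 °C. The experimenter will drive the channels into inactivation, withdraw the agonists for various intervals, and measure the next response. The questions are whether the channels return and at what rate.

Try a ligand-free, Mg²⁺-free wash of 10 mM CDTA, with controls, before setting the recovery rate to zero. The customary 1 mM EGTA leaves about 1 nM free Ca²⁺, and human TRPM2 remains inactivated in it for minutes. CDTA lowers Ca²⁺ to an estimated few picomolar and can restore some current, plausibly by drawing tightly bound Ca²⁺ off the channel.

First, supplement all solutions with 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to block endogenous currents. Inactivate with about 110 µM Ca²⁺ and 32 µM ADP ribose, noting the initial peak.

Second, and most importantly, compare three washes on separate patches. Use EGTA, plain 10 mM CDTA, and 10 mM CDTA loaded to about 1 nM free Ca²⁺. Match their durations and omit both Mg²⁺ and ADP ribose. Reapply agonists and express the response relative to the initial peak.

Third, take an effective wash and sample durations from ten seconds to several minutes. Test sparingly, since a pulse of only 1–2 s can inactivate many of the recovered channels and make recovery look smaller. Keep their decay rates apart from those of fresh channels, because they give the appearance of inactivating much faster.

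Is this procedure certain to work? No, it is not. Evidence for the recovery is scant, its size is unmeasured, and a trustworthy time constant and plateau may be out of reach. CDTA could also be acting through Zn²⁺ or Mg²⁺ removal.

Let the three washes determine the protocol. If Mg²⁺-free EGTA restores current, dispense with CDTA. If loaded CDTA does so but EGTA does not, stop choosing chelators by calculated Ca²⁺ alone. If only plain CDTA does, use it and provisionally model Ca²⁺ trapping, while still treating inactivation in patches at physiological Ca²⁺ as irreversible.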